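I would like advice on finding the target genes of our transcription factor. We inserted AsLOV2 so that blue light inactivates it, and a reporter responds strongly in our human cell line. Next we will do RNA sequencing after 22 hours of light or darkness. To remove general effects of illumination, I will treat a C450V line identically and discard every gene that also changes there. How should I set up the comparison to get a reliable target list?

Settle the control before sequencing, because your filter could discard your best targets. Over this exposure, C450V can still switch a strong reporter tenfold or more. Real targets could then change in both lines, and even subtracting the control response would shrink their apparent effects.

1. Make a Q513L line, using full-length phototropin numbering. This mutation disrupts the relay from the flavin to the Jα helix and is the better first choice.
2. Pilot it beside the parent and the factor lacking AsLOV2, in darkness and under the planned 22-hour exposure. Labs have had mixed results, so your fusion needs this check.
3. Calculate (dark − background)/(light − background) for the reporter, with plain cells as background. Require a ratio near one and output like the dark parent's, which rules out a dead protein.
4. If Q513L passes, sequence replicates of it and the parent in both conditions. Otherwise, use the insert-free line to estimate general light effects.
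5. Test the line-by-light interaction for each gene. Candidate targets are those whose log fold change in the parent differs from that in the validated control.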